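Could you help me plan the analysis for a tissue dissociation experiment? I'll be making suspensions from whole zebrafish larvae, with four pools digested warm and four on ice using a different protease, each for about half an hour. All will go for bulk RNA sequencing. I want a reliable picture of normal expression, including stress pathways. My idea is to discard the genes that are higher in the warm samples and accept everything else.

Above all, add larvae that go straight into lysis reagent and are homogenized on the spot. Your filter assumes that the cold samples are unaltered. Although less RNA is made on ice, larvae there still transcribe heat shock genes and a set peculiar to that protocol, and either could pass your filter.

The heat shock transcription could be a response to cold dissociation or ordinary activity carrying on, with a response being the better bet. For the protocol's own genes, the chill and the change of protease are both plausible causes.

Here is one way to find what your procedures induce:

1. Run replicates of each digestion with and without 10 mM 4-thiouridine, which enters new RNA. Allow a full 30 minutes, shielded from light, but do not use this dose for long incubations.
2. Give intact larvae the same exposure before homogenizing them. They reveal normal synthesis.
3. Extract the RNA and heat it at 50°C for 15 minutes in 10 mM iodoacetamide, 50% DMSO and 50 mM sodium phosphate. Stop the reaction with 20 to 40 mM DTT.
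4. After sequencing, tally T-to-C changes at base quality 20 or higher. Exclude sites with fewer than ten reads or more than 25% mismatches to clear out false positives.
5. For each gene, find the fraction of remaining T positions read as C. Check against the unlabeled samples that label went in.
6. Suspect genes whose fraction exceeds that in intact larvae. If intact labeling is impractical, suspect those both more abundant than in the homogenate and highly labeled, for instance five standard deviations above the mean across genes.

For induced genes, first try dropping labeled molecules and see whether levels move toward the intact ones. Use the homogenates as your definition of normal, and leave shared stress transcripts unassigned until that comparison is done.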